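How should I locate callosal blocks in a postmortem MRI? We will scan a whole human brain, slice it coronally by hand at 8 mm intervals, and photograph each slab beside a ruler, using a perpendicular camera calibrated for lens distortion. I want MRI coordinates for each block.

**Best answer:** Most people would worry about photographic distortion, but your calibrated setup covers that.

The uncertain part is what shape each cut takes inside the scan. Decide a structure beforehand, and a fit bends its remaining parameters to compensate. Memory researchers meet this when they preset how many points attract remembered dot positions: neighbouring regions collapse into one misplaced point.

Your equivalent would be assuming one surface per photograph. During cutting, the fissure opens or closes and the hemispheres probably slip lengthwise, leaving the sides at different MRI depths. If that happens, a single smooth fit could stretch the wrong anatomy over your callosal blocks.

Make a 3D mask for each hemisphere and register once with each: rigid, affine, then in-plane at about 32 control points. Finish by optimizing in-plane and depth displacements together. Depth shifts can reach about 6.5 mm, so 3 mm is too tight a limit. Blend the two transformations smoothly, then check independent callosal landmarks, as blending has only been judged by eye.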